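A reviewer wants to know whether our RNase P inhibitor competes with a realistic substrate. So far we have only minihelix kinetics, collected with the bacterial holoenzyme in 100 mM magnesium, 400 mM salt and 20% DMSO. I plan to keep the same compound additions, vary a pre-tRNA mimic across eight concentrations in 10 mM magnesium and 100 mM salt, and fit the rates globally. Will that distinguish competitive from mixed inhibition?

It can, but 20% DMSO will probably suppress the cleavage you need to fit. Minihelix reactions rich in magnesium and salt can tolerate 30%, whereas your planned reaction may tolerate just 2%. That figure is only a guide, so first compare initial mimic cleavage rates from 0.5 to 20% DMSO against a reaction without any. Then concentrate your stock to stay within the harmless range, or remake it from powder in PEG 200, checking solubility and activity at up to 10% PEG. Collect the substrate series once vehicle and solvent-free rates agree.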